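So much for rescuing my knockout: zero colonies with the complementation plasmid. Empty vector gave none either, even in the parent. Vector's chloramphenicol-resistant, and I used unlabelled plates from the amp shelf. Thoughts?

Those plates are almost certainly ampicillin. A chloramphenicol marker gives no protection against it, so every transformation would die, including the empty vector in the parent. This tells you nothing yet about whether the gene rescues.

Pour fresh, labelled plates and repeat. Assuming this is E. coli, use LB with 25 µg/mL chloramphenicol, or about 12.5 for a single-copy vector, added from an ethanol stock once the agar has cooled to around 55 °C. If you kept any recovery mix in the fridge, spin it down and plate that too.

Transform with 10 to 50 ng of plasmid for chemically competent cells, or about 1 ng for electroporation. Recover for a full hour in SOC at 37 °C so resistance is expressed (30 °C and longer for a temperature-sensitive vector), then plate both 100 µL and the concentrated remainder. Allow up to 24 hours or a little more, since colonies can be slow on chloramphenicol.

Include a few controls so that another blank result would be informative:

- Streak a known chloramphenicol-resistant strain on the new plates. If it fails, check the antibiotic concentration.
- Plate some recovered cells on plain LB. No growth means the cells were dead or were killed during transformation.
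- Transform a trusted plasmid and use its own selection. If that fails too, remake the competent cells or electroporate. If only your vector fails, check the prep, the marker and whether its origin needs a special host, as R6K does.
- Plate cells without DNA on chloramphenicol, which should stay blank. This also catches a knockout that still carries a chloramphenicol cassette.

To identify the old plates, streak an ampicillin-resistant strain and the plain parent on one. Growth of only the resistant strain confirms the mix-up.

If the empty vector then transforms but the complementation plasmid doesn't, suspect toxicity, and try 30 °C without inducer or a lower-copy vector.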